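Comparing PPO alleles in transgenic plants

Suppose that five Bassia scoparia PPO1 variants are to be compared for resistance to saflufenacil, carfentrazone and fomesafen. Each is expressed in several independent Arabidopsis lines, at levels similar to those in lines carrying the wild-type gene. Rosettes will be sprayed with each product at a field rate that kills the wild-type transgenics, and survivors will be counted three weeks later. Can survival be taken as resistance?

Yes. Survival misleads when a treatment also spares the sensitive control. That happens in yeast carrying this enzyme, where saflufenacil is weaker on pH 6 agar than on pH 3 agar, carfentrazone is the opposite, and surface-applied fomesafen fails on both. Here the herbicides go onto plants, at rates lethal to lines with the wild-type gene, so each treatment already discriminates. Randomize the pots, include wild-type transgenics and unsprayed plants, and spray as planned. Call a variant resistant to a product at that rate when its independent lines consistently survive.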